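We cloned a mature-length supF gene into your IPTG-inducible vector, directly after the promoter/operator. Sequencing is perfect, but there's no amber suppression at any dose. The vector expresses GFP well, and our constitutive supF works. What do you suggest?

The likeliest problem is that the transcript isn't being processed into functional tRNA. The lac operator usually lies after the transcription start, so it ends up on the tRNA's 5′ end, where it can abolish suppression. RNase P removes natural leaders, but you can't count on it to remove this one. GFP needs no such trimming, so it can work well from the same promoter.

I'd keep the operator in place and insert a self-cleaving hammerhead ribozyme between it and supF. The ribozyme tolerates upstream RNA and releases the tRNA with the correct 5′ end. It must cut immediately before the tRNA's first nucleotide, so leave no spacer or cloning scar, and make its 5′ arm complementary to the first several bases of supF. Keep the encoded CCA end, followed by the trailer from your constitutive construct or roughly 40 to 50 bases of natural trailer, then an intrinsic terminator. You could try the natural leader in parallel, without its promoter elements, though it's uncertain whether that is enough behind an operator. Remove any leftover ribosome binding site and start codon. Before ordering, fold the whole predicted transcript, including the operator, to look for unintended pairing with the ribozyme or tRNA.

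Test the new, old and constitutive constructs side by side with the same amber reporter in a suppressor-free host, including an empty vector control. Try 0, 0.01, 0.1 and 1 mM IPTG, added at an OD600 of about 0.2, and read after four to six hours and again overnight. If the reporter is separately inducible, give the tRNA a 30 to 60 minute head start. Rescue by the ribozyme, but not a catalytically dead version, would point strongly to 5′ processing, and rebuilding is usually quicker than analysing the RNA.

If it stays dark, the next suspect is too little tRNA, particularly if this vector has a lower copy number than your constitutive one. A northern blot can separate the two: long species suggest failed processing, while little signal suggests weak transcription or rapid decay. Include the empty vector, because native tyrosine tRNA can cross-hybridise. For low expression, use a stronger promoter or higher copy number. As a fallback, add a lac operator between the −35 and −10 boxes of your working cassette, where it won't be transcribed, and supply lacIq, checking for leak without IPTG.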